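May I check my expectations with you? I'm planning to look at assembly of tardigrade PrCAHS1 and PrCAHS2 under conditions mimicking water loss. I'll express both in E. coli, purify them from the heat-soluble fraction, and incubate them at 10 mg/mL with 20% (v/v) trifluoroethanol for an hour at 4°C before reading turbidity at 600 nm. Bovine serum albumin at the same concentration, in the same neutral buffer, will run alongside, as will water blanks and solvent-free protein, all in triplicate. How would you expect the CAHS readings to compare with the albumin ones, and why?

Let's picture what trifluoroethanol does to each chain. It weakens backbone hydration and favours internal hydrogen bonds, promoting helices. CAHS proteins are largely disordered in water, but have long amphipathic regions that can become helical and associate. At 10 mg/mL, roughly 0.4 mM, they have plenty of partners for building assemblies large enough to scatter 600 nm light. Albumin is already helical, folded and held by disulfides, so it has no equivalent transition to make.

Could albumin cloud anyway? Trifluoroethanol can loosen globular proteins, but at 20%, in the cold and at neutral pH, albumin's net negative charge should keep it largely dispersed for an hour. We would need extensive aggregation to lose the contrast, which is likelier with more solvent, heat or a pH near its isoelectric point.

Could CAHS cloudiness reflect cross-linking or irreversible aggregation? Trifluoroethanol has no cross-linking chemistry under these conditions, so we can set that aside. Noncovalent aggregation is possible, and turbidity cannot distinguish it from reversible assembly. Either would raise the reading, however, so the predicted comparison holds. If we want to claim reversibility, we can remove the solvent and check that the sample clears with its protein back in solution.

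We should also allow for CAHS proteins starting to gel in the cold at this concentration. Fine gel networks generally scatter weakly, and our solvent-free samples will reveal any raised baseline.

We should expect both PrCAHS1 and PrCAHS2 to become clearly more turbid with trifluoroethanol than either albumin or their own solvent-free controls, while albumin stays near baseline. The likely reason is solvent-induced helix formation coupled to self-association. The two CAHS readings need not match, since scattering depends on particle size as well as the amount assembled.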